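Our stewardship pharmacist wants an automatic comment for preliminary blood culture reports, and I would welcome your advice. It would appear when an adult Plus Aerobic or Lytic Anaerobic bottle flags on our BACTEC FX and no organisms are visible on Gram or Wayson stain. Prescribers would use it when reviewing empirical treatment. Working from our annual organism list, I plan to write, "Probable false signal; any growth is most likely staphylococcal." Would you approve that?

Use this wording instead: "No organisms seen on two stains. Most such cultures yield no growth, but candidemia is not excluded. Subculture and further incubation are in progress." Make sure the bench plates and reloads every such bottle.

Your draft could encourage antibacterial cover while diverting attention from a yeast. In this adult system, about an eighth of these cultures grow, and yeasts, overwhelmingly Candida albicans, supply roughly half the isolates. The annual list misleads because the stains rarely overlook staphylococci but overlook at least a tenth of C. albicans.

That half describes isolates and may differ in your laboratory, so do not print it as a patient's risk. To get your own figure, classify a year or more of isolates by species as visible on Gram, visible only on Wayson or visible on neither. Repeat the tally by patient episode, and compare each species' share of the last category with its overall share.

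Release the revised comment now, and have prescribers consider C. albicans before staphylococci if growth appears.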